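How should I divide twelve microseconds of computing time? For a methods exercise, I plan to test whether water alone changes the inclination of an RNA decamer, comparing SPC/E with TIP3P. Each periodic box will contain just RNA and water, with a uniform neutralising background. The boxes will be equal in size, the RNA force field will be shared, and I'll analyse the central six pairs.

A neutralising background raises fears of box-size artefacts, but your equal boxes keep size from differing between the arms.

Replication would be wasted if your switch also changed something else that could produce the effect. Water comparisons commonly do: each model brings its own K⁺, and SPC/E's binds RNA more, probably causing most of its higher inclination. Half the budget would then go on exchanging ion sets and counting bound ions.

Your boxes contain no ions, however, so there are no ion parameters to change.

Spend everything on the two waters, with six independent one-microsecond runs apiece. Check that the duplex stays paired, discard equilibration, and treat each run's mean as one observation. Report the difference and its confidence interval as the effect of water in this ion-free model.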